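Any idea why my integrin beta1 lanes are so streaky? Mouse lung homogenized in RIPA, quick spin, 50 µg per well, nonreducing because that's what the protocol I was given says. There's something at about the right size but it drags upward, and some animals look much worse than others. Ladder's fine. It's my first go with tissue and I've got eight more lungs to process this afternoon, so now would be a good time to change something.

My best bet is too much poorly cleared lysate. Lung carries plenty of DNA, matrix and lipid, and a quick spin leaves different amounts in each sample. Disulfides forming after lysis can also drag bands upward on nonreducing gels, and you can tackle both today.

Rinse the lungs well in cold PBS. Homogenize in about 1 mL of cold RIPA per 50 mg, with protease inhibitors and 20 mM fresh N-ethylmaleimide to block free thiols (iodoacetamide also works). Leave on ice for 30 minutes, sonicate in short bursts until no longer stringy, then spin at about 16,000 g for 20 minutes at 4 °C. Take the clear liquid, avoiding the pellet and any floating fat, and spin again if it's cloudy. Freeze in aliquots. If you can, snap-freeze a piece of each lung first, especially if you have neither thiol blocker to hand.

Load 15 to 20 µg after heating at 70 °C for 10 minutes. Stay nonreducing for now, since some beta1 antibodies need intact disulfides. Expect a broad band or doublet around 110 to 130 kDa even in good samples, because the protein is heavily glycosylated.

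If your secondary is anti-mouse, it will also detect the animals' own IgG, which runs at about 150 kDa and above when unreduced and varies with residual blood. Perfusing with PBS through the right ventricle helps if the lungs aren't out yet, and a rabbit primary avoids the problem.

To tell these apart, run your worst existing lysate as it is, beside a sonicated, respun portion at 20 µg with and without 50 mM DTT. Include a spare lane for secondary only. Improvement without DTT points to debris or loading, sharpening only with DTT points to disulfides, and signal without primary means IgG. If the old samples need DTT, use an antibody validated on reduced protein, and only compare animals processed the same way.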